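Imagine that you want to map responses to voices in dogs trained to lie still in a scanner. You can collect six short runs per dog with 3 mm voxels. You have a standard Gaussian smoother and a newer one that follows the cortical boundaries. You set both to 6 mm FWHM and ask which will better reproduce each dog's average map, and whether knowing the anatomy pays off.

Look at the voxel size. A dog's cortex is thinner than these voxels, so a smoother that won't cross its surfaces has few neighbors to work with. It averages less than the Gaussian, although both say six millimeters. If it wins, that could be part of the reason.

And winning may only mean losing less. In coarse human motor maps, both methods at moderate to large widths can score below no smoothing on overlap and error. Whether dogs follow suit is something you must test. So keep an unsmoothed arm, try 3, 6 and 9 mm, and compute Dice overlap and absolute error against an average of runs you aren't scoring. That keeps shared noise out.

Now make white noise on the dog's own grid and smooth it each way. Compare the variance left in gray matter. If the newer method leaves more, turn the Gaussian's width down until they match, and score again.

If the gap closes, choose between that narrower Gaussian and no smoothing on your scores. If it stays open, give anatomy the credit, and use the newer method wherever it also beats doing nothing.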